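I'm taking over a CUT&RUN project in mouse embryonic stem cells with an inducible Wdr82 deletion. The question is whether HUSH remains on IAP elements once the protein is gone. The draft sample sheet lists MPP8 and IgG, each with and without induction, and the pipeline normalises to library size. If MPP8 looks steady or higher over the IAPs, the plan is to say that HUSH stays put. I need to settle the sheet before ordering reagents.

CUT&RUN locates the protein my antibody binds, whichever complex holds it, and MPP8 is a shared subunit. By ChIP-seq in WDR82 knockout mouse stem cells, MPP8 scaled to total reads increases at HUSH-bound IAPEz elements while TASOR, a defining component, is reduced. MPP8 might be sitting with TRIM28 complexes, or it might just stay on H3K9me3 while losses elsewhere inflate its share of reads. I can't assume that a different assay escapes this, so steady MPP8 wouldn't show retention.

The essential addition is TASOR, with and without induction. I'll tag the endogenous protein to get around the poor antibodies. Targets will be sites with both subunits before induction, and I'll read their fate from TASOR, keeping LTRs separate from LINE-1s. Without a spike-in, I'll describe any MPP8 increase as relative.

I'll also run ChIP-qPCR for both proteins on the same chromatin at a few HUSH-bound IAPs, using locus-specific primers and percent input. TASOR dropping after induction while MPP8 holds or climbs would show that MPP8 is misleading there. Both TASOR conditions go on the sheet today.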